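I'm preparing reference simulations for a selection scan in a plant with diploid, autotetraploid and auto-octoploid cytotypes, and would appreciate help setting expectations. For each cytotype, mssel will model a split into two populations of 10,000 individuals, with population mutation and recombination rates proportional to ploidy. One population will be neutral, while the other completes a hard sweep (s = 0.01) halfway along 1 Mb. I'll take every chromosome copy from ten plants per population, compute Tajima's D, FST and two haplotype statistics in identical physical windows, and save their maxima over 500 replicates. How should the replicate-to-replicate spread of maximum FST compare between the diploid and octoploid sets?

Let's put the scales side by side. Going from diploid to octoploid, we have 20,000 versus 80,000 chromosome copies per population, and we sample 20 versus 80. Each physical window also gets four times the population mutation and recombination rates, so it holds at least four times as many variants and averages over more local genealogies.

Could the larger sample alone make octoploids look steadier? At a frequency of 0.5, the sampling error for one allele falls from about 0.11 to 0.056. But a window pools linked sites, and much of its variation comes from deep genealogical branches that 20 chromosomes already capture. Taking pairwise diversity in a variant-rich, nonrecombining window as a rough guide, the coefficient of variation falls only from 0.50 to 0.48 with 80 chromosomes. Quadrupling mutation and recombination can cut it by up to half, so sample size is probably the smaller contribution.

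Could the diploid maxima instead pile up at one, squeezing their spread? Single-site maxima would do so in both cytotypes. In a window, however, the neutral population keeps its diversity. With a recent split, removing all diversity from the other population gives a Hudson-type FST of roughly 0.5 to 0.6, leaving room for the maximum to vary. If s is the difference between homozygotes with additive dosage, the octoploid sweep also takes roughly four times longer and leaves a narrower footprint. Drift is four times slower too, so that extra time adds little background differentiation, while a fixed window smooths the narrower peak more.

We should therefore expect maximum windowed FST to vary more among diploid replicates and to cluster more tightly among octoploid ones. The difference in standard deviation is probably less than about twofold, depending on window size, and mainly reflects more mutations and recombination per window.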